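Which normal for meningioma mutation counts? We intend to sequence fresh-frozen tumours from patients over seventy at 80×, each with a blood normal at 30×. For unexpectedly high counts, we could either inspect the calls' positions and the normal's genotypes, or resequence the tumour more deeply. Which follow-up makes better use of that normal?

Best answer: Formalin damage, the usual suspect, doesn't apply to frozen tissue.

Your design treats the control as a complete record of the starting state. Controls made of dividing cells can lose parts of that record, and the missing entries are then attributed to change in the test sample.

A deletion in a dominant blood clone could thus make inherited variants look tumour-specific, inflating the count. Deeper tumour sequencing would just confirm them. The same kind of deletion in a parent often explains extreme de novo counts in trios, although whether it affects your samples needs checking.

Take the first route. See whether the excess sits in one chromosomal region, and whether the blood has lost heterozygosity there while keeping occasional alternate reads. Adequate depth doesn't clear it. Check the calls against population polymorphisms before those are filtered away, and if necessary test another normal tissue, which should be heterozygous. Mask any region lost from blood and recount before describing a tumour as hypermutated.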